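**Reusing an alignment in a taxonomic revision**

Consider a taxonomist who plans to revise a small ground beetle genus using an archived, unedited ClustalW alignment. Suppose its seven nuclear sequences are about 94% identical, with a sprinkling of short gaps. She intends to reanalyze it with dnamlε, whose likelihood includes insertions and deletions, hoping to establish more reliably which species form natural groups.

A richer model inherits the old alignment's mistakes. For small simulated trees at this similarity, ClustalW errors leave dnamlε no better at branching order than treating gaps as missing. Whether or not they act by merging unrelated bases into columns, the advantage is gone, and beetle sequences may well fare similarly.

To justify dnamlε, she would need it to win beyond sampling error on a few hundred comparable simulated families, with their gaps removed and the sequences realigned by ClustalW. Without that evidence, she should base the revision on a tree treating gaps as missing.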